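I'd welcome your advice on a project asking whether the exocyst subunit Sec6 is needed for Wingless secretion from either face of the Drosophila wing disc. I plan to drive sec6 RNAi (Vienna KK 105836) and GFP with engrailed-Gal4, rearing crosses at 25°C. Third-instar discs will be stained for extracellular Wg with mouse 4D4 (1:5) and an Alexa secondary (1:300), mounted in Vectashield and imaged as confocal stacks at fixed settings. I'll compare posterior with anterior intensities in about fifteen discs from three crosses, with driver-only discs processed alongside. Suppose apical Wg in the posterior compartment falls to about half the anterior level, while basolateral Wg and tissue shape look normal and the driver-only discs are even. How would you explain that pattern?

The most likely explanation is that Sec6 is needed for efficient apical Wg secretion, while basolateral delivery is less sensitive to its depletion.

The exocyst tethers vesicles to the plasma membrane before fusion, so losing a subunit could readily impair one delivery route. Normal basolateral Wg argues against a general fall in Wg production, and normal tissue shape argues against gross epithelial disruption. The anterior compartment controls for staining within each disc, and the even driver-only discs exclude an inherent compartment difference.

Could the hairpin be silencing something else? An unintended target would have to lower apical Wg selectively while sparing basolateral Wg and morphology. That is possible, but much less likely than an effect of the intended vesicle-tethering protein, so it doesn't change my reading. A non-overlapping hairpin would be the usual confirmation for publication.

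Because RNAi leaves some protein, I would conclude that apical secretion depends on Sec6 and that basolateral Wg is maintained at this level of knockdown.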